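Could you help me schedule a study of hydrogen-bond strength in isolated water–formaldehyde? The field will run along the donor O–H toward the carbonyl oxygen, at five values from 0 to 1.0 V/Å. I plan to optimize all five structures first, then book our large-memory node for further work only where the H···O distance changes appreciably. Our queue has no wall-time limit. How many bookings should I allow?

Long optimizations being killed would be most people's concern, but your queue removes it.

The count depends on your screening step, which lets a local feature decide whether the stability of the whole is worth examining. If the treatment works through a route to which that feature is insensitive, the screen discards the interesting cases.

Polarization is such a route. In the water dimer it increases binding above 0.5 V/Å with almost no change in the contact. I suspect the same for your complex, though only energies can tell. You might book nothing and conclude that the field is ineffective.

Allow for all five fields, and report strength as the monomer energies minus the complex's energy, all in the same field. With water and formaldehyde each optimized with its dipole aligned, that makes fifteen optimizations. Triple- and quadruple-zeta CCSD(T) for extrapolation adds thirty single points, the five quadruple-zeta jobs on the complex being the heaviest. Also schedule frequencies for the complex and free water, so that the donor red shift can back up the trend. Don't let it replace any energy job, particularly near 0.5 V/Å.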